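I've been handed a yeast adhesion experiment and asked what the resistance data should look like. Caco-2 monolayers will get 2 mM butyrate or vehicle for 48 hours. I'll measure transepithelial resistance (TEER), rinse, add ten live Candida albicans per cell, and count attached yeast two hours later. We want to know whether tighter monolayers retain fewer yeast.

Yeast and an electrical readout in one protocol make me pause, because an added material can shift a signal without doing the thing that the signal supposedly reports. Even an inactive phosphatase can dim phosphate staining on a peptide array, for unknown reasons. Live yeast inflate TEER for their first six hours or so, possibly by covering the surface, whatever the junctions are doing.

But they would have to be there when I take the reading, and my electrodes come out before the inoculum goes in. Nothing added afterwards can change those numbers.

So I expect the ordinary response to low-dose butyrate, probably a moderately higher TEER than with vehicle, and I can read that as a tighter barrier to ions. I'll subtract the blank, multiply by membrane area, and plot each insert's yeast count against its resistance.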